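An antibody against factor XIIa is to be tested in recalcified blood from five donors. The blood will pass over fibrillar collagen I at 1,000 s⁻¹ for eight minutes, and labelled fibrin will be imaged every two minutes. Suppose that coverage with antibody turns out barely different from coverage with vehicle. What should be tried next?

The negative would come from a single condition that asks little of the process being blocked. When a system is nearly idle, removing a part changes little, even if that part matters under load. Cells depleted of the export protein SEC23A illustrate this. They deliver small amounts of cargo almost normally but falter with large amounts, probably because a related protein can cover only light traffic.

Here the missing load is probably a sufficient stimulus to clot. Collagen alone yields little fibrin in eight minutes, so an effective antibody could be discarded for having nothing to remove.

Try a surface that also carries tissue factor. Although it is expected to bypass factor XIIa, blocking the enzyme can remove more fibrin there, in absolute terms. Coat two spots with collagen at 50 µg/mL, rinse after an hour, overlay the downstream one with about 500 pM tissue factor, and block. Adjust that dose until vehicle fibrin builds mainly between minutes four and eight, and make this spot the primary readout. Results vary between laboratories, so confirm that corn trypsin inhibitor, a reference blocker added at collection to 40 µg/mL, lowers coverage there. Then subtract antibody coverage from vehicle coverage for each donor.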